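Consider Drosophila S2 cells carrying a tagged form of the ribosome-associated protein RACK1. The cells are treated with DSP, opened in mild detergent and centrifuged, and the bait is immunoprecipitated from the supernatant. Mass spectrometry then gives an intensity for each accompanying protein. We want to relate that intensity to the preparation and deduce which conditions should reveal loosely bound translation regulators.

Titrate DSP across 0.5–100 µM, centering on 10 µM for 30 minutes at room temperature. To see why, write signal ∝ S × R, where S is the soluble fraction of bait and R is partner retention. Crosslinking raises R but can tie large assemblies into sedimenting networks, collapsing S. Preserving S may require a hundredth of the standard 1 mM, beyond a few twofold dilutions. Therefore blot both fractions and choose the highest dose before the bait's or a known partner's pellet-to-supernatant ratio exceeds its untreated value. This range is extrapolated from FMRP, so your blot decides.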